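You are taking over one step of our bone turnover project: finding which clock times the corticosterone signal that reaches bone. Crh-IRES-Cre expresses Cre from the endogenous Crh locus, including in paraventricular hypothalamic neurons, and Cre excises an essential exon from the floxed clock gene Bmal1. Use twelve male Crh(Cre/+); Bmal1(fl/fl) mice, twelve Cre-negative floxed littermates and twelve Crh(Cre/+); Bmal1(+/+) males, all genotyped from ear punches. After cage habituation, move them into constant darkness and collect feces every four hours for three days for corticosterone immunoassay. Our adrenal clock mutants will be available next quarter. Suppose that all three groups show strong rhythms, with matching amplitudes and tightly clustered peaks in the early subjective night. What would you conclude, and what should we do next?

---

My first impulse is to say that the clock in CRH neurons is dispensable and the adrenal is next. But three identical groups are also what I would see if the manipulation or the readout had failed, so I need to work through those possibilities.

Light cannot be driving the rhythm in constant darkness. Pooling is not hiding drifting individuals, because the peaks are tightly clustered, although three days could miss slow drift. The Cre-only group argues against an effect of the knock-in itself. Fecal measurements worry me somewhat, because feeding and gut transit are rhythmic and could shape metabolite concentrations. Still, an early night peak fits a plasma peak near dusk followed by excretion, and matching amplitudes give no hint of a hidden loss.

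What have I established about the deletion? Ear punches show that the mice inherited Cre and the floxed alleles. They do not show that both copies were excised in paraventricular CRH neurons. Expression from the endogenous locus makes Cre likely to be in the right cells, but floxed loci differ in how readily they recombine, and even a bright Cre reporter would not settle this. A remaining fraction of neurons with working clocks might sustain the rhythm, particularly as the pituitary and adrenal amplify their output. Nothing in the design excludes that risk.

Even complete deletion would not implicate the adrenal by elimination. The suprachiasmatic clock is presumably still working, and it could drive clockless CRH neurons or time the adrenal through sympathetic nerves.

So I am confident only that this genotype retains a fecal corticosterone rhythm over three days. Before interpreting it further, I would collect brains from these mice near the expected BMAL1 protein peak and count BMAL1-positive nuclei among paraventricular neurons identified by Crh RNA, against both control groups. If loss is nearly complete, I would call that clock unnecessary under these conditions and test the adrenal mutants next quarter. If many neurons retain BMAL1, the hypothesis remains untested, and we need a more effective deletion first.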